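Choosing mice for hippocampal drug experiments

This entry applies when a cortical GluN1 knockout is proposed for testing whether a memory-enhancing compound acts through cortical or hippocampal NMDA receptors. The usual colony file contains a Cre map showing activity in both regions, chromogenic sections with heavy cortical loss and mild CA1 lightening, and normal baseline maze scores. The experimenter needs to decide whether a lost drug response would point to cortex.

1. Treat CA1 as possibly substantially deleted. Nonlinear staining of crowded cells can look nearly normal when about half lack NMDA currents, and the others may carry maze performance. That figure is weakly established, so measure each line.
2. Before dosing, prepare slices from several mutants and floxed controls at the planned testing age, because deletion can accumulate.
3. Record spontaneous events from individual neurons near −77 mV, with no magnesium, 15 µM glycine and GABA blockers. These conditions expose synaptic NMDA currents.
4. Apply 20 µM NBQX to remove AMPA currents, followed by 50 µM D-AP5. Slow events lost only at the second step identify positive cells. Purely fast events lost at the first identify negative cells.
5. Require clear baseline events and essentially all-positive controls, so that poor recordings are not counted as deletion.
6. Calculate the negative fraction and its binomial interval, accounting for cells that share an animal. If substantial CA1 loss remains plausible, use a more restricted deletion, because a lost drug response could reflect missing receptors in either region.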